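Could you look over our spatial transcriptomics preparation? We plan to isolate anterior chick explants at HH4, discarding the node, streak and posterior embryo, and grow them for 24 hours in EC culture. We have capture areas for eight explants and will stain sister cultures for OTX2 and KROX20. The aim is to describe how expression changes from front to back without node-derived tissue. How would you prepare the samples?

The most important step is to close the midline slot left by your cut and confine each explant tightly. In open, loose cultures, the two halves of the neural plate grow separately and can collide and fold back into the gap. OTX2 then often lies behind KROX20, and your spatial data would present displaced tissue as a reversed pattern. Spreading under loose confinement possibly contributes as well.

1. Set up the filter-paper cultures and make your cuts, leaving the vitelline membrane intact.

2. Use an eyelash knife to bring the two sides of the slot together until they touch.

3. With a soldering iron at 250°C, burn small spots in the membrane to make a barrier close to the tissue on every side. Combined with closure, this gives HH4 explants a healed midline, normal order and sharper boundaries over your culture period.

4. Check that the edges are still in contact, photograph the original head-to-tail axis, and incubate for 24 hours. Carry that orientation through embedding.

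5. Confine some intact embryos equally tightly, to reveal any effect of confinement itself.

6. Inspect each midline at harvest. Co-stain the sister cultures for CHORDIN, and also stain sections from every explant intended for sequencing. Positives contain leftover or regenerated node-derived tissue and need their own analysis.

7. Allow for roughly a fifth being CHORDIN-positive and about a third lacking KROX20. Order can be read only where both brain markers appear, so cut at least sixteen for your eight capture areas, in addition to the sister cultures.

8. If a closed explant reverses, film further ones to see whether the slot reopens before you invoke altered patterning.

Closure will not bring back SHH or NKX2.1 in CHORDIN-negative tissue, so their absence is no reason to reject a sample. Give the capture areas to healed, CHORDIN-negative explants with a recorded axis.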